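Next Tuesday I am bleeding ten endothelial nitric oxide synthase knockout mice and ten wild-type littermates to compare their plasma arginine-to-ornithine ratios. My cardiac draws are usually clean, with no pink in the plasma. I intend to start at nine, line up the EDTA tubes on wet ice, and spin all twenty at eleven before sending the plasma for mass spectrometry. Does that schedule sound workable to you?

Change the schedule so that each tube is centrifuged right after its draw. By eleven, your first samples could read below 20 µM for arginine and above 150 µM for ornithine, reversing the normal ratio. Arginase probably drives this, and wet ice and clear plasma are no assurance against it.

Keep a centrifuge at your elbow, and quick-freeze each mouse's plasma before starting the next animal. Store it at −80°C. The evidence is preliminary, so to gauge the effect yourself, split a few draws and hold half of each until eleven.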